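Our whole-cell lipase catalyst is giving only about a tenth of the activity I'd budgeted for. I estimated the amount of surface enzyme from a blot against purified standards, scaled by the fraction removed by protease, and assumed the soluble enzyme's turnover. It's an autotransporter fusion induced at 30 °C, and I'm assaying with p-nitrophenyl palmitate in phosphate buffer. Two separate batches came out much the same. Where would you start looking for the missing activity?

I'd start with the assumption that every exposed enzyme turns over like the soluble one. Protease removal counts misfolded protein too, and p-nitrophenyl palmitate forms droplets that a tethered lipase reaches poorly. Two matching batches suggest something systematic like this.

Substrate access is my first bet and the quickest to test. Assay cells and purified enzyme side by side on both the palmitate and the more soluble p-nitrophenyl butyrate. If the gap largely closes with butyrate, access is the problem. Try fresh, well-dispersed palmitate with about 0.1% gum arabic and a titration of Triton X-100 from 0.05 to 0.5%, remembering that detergent can also expose internal enzyme.

In the same run, spike purified enzyme into empty-vector cells. Poor recovery means the cells are interfering, through turbidity, substrate binding or a pH drop. Spin them out before reading at 405 to 410 nm, subtract their own esterase background, and make the nitrophenol standards in the same buffer, since the colour is strongly pH dependent. Use the turnover you measure here for your budget, as published values transfer badly between emulsions.

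Check the surface estimate too. It may be high if protease kept working in sample buffer or entered cells made leaky by the fusion. Butyrate won't rule this out, as it can reach periplasmic enzyme. With your bands in the linear range, blot the same mock-treated and digested samples for a soluble periplasmic marker such as SurA, since OmpA can survive despite leakage. Credit only fusion loss that clearly exceeds the marker's, and confirm by staining unpermeabilized cells. If the marker drops substantially, repeat with weaker induction before budgeting from that number.

If the estimate holds and the gap persists on both substrates, much of the lipase is probably misfolded. Induce at 18 to 20 °C overnight with less inducer, and check its particular needs. Many Burkholderia and Pseudomonas lipases require a foldase, a disulfide or calcium. For a calcium-dependent enzyme, switch to Tris at pH 8 with 1 to 5 mM calcium chloride, because phosphate precipitates it. Labelling with a fluorophosphonate probe against the purified standard can estimate how many active sites you really have.

If the enzyme is folded but hindered, try a longer linker or an anchor at its other terminus. Before recloning, though, test your real substrate, on which the shortfall may be much smaller.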